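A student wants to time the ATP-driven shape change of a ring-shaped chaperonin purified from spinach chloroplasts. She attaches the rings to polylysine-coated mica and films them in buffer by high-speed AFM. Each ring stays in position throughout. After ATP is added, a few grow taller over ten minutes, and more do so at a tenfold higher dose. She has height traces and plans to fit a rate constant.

**1. Why might the fitted rate mislead her?**

The grip that keeps each ring in position may also restrain its subunits, and the positive coating may sequester ATP. A response that takes minutes and extra ligand should make her suspect the support before increasing the dose again.

**2. How should she collect and process new movies?**

She should use the weakest attachment that allows imaging. A starting point is uncoated mica soaked for 30 minutes in 1 M KCl with 10 mM Tris-HCl, pH 8.0, then rinsed into her chaperonin's working buffer. After adsorbing the rings and recording a baseline, she should release a calibrated amount of caged ATP while scanning. The rings will shift, so she should relocate them in each frame, align them and average about ten at equal delays after release.

**3. How can she tell whether this suits her protein?**

The approach rests on limited evidence from the channel P2X4. She should therefore try both supports with the same buffer and ATP delivery, include UV alone, and check reversal on washout. A faster response on uncoated mica would implicate the coating.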